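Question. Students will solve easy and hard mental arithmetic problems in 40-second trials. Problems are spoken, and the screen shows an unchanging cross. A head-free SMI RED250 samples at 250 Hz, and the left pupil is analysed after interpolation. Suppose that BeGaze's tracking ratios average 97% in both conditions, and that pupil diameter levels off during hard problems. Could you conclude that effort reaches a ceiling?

Model answer. Screen brightness is the obvious concern in pupillometry, but the display is identical throughout.

The weaker link is the assumption that equal quality scores mean equally complete records. An index that exempts gaps classed as natural cannot reveal failures wrongly put in that class. Two conditions can therefore score alike while losing very different amounts.

In this experiment, students might shut their eyes or turn aside while working on hard problems. If those spells were classed as blinks, the ratio would stay high, and interpolation could flatten a real peak into an apparent plateau. Whether this happens more in hard trials cannot be told from the figures given.

The conclusion is therefore not yet justified. SMI's ratio does not penalise time labelled as blinking, and that label apparently has no upper duration, so 97% guarantees no minimum of pupil data. For each trial, count the raw left-eye samples having a positive diameter and no blink label, and divide by the 10,000 expected. Compare this coverage between conditions. Exclude poorly covered trials and, initially, those whose longest blink exceeds 5,000 ms. Then remove 100 ms around each remaining blink on both sides, and see whether the plateau persists in samples that were actually measured.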